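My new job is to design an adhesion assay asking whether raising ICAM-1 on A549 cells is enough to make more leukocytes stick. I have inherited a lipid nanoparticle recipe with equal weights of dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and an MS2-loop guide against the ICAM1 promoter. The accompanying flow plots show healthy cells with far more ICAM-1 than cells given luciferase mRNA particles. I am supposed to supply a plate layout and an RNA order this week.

The assay only answers the question if the guide is what raises ICAM-1, and these plots cannot tell me that. Too much MS2-p65-HSF1 (MPH) can drive a promoter with no targeting guide, and luciferase particles would never expose it. ICAM1 responds to NF-κB, which may make it susceptible. If other genes also rise, I could attribute their effects on adhesion to ICAM-1.

So the recipe comes first. My starting masses of dCas9-VP64, MPH and guide will be in the ratio 0.8 : 0.00625 : 1, or about 80, 0.6 and 100 ng per 100,000 cells. That ratio has little testing behind it, so I need to check it in A549 cells.

I will package the RNAs individually and change only MPH, covering 100 to 0.1 ng and zero. At each level I will subtract the percentage positive with a scrambled MS2-loop guide from that with our guide. I want the least MPH that gives almost the full difference and leaves scrambled cells resembling untreated ones.

After co-encapsulating, titrating total dose and rechecking background, I can order in bulk. The adhesion plate gets a scrambled arm too.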